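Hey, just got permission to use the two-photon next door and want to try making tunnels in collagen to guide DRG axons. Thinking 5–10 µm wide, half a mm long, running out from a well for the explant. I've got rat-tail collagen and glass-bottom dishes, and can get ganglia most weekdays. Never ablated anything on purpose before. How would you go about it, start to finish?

I'd cast on day one, cut on day two and add ganglia on day three. Treat the glass with aminosilane and glutaraldehyde for anchoring, then rinse thoroughly. Cast neutralized collagen at 3 mg/mL around a 1 mm PDMS post, gel for 45 minutes at 37°C, cover with PBS and remove the post. Wait about 24 hours, since tunnels in fresh collagen can close as the laser's bubbles collapse.

Start at 800 nm with a high-NA 20x water objective, 50 µm above the glass. In a spare gel of the same age, try 50 to 300 mW, scanning narrow rectangles at 2 µm depth steps. If nothing opens, scan slower or raise the power. Let bubbles clear, which can take two hours, then choose the lowest power that gives tunnels fluorescent 1 µm beads can enter.

Begin each cut inside the well so the mouth is open. Seat the DRG against the openings in minimal medium with 50 ng/mL NGF, topping up once attached. Expect entry within about three days.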